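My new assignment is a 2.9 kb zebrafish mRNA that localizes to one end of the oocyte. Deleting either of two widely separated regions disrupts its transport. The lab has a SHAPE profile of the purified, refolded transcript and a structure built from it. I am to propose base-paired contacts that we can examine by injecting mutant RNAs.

Picking unreactive helices from that structure is tempting, but a contact stabilized by transport proteins might never have formed in the tube. I need a second full-length fold without SHAPE, with unlimited pairing distance in both. Injections should go to the most probable helices from each of three sets: those common to both folds and those unique to either. Candidates from the unrestrained fold stay even if a strand is reactive or paired locally. Support for this strategy is limited, so I will check whether restoring complementarity restores localization.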